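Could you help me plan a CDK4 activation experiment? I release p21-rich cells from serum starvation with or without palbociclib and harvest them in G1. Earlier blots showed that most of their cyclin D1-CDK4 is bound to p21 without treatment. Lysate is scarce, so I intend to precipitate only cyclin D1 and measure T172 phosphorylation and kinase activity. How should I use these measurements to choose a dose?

Choose the dose from phospho-T826 pRb divided by total pRb in whole lysates. At a dose that suppresses this ratio, cyclin D1 precipitates can retain both T172 phosphorylation and activity. Expect those two measures to fall in p21 precipitates.

Your untreated blots do not make the antibodies interchangeable. Palbociclib apparently leaves active CDK4 free of p21, and cyclin antibodies still capture it. Washing should also remove the drug, allowing that kinase to work.

Grow enough cells to divide each lysate among cyclin D1, cyclin D3 and p21 precipitations. Measure activity, CDK4, cyclin and p21 in each. On two-dimensional gels, divide the most acidic CDK4 form, which carries phospho-T172, by total CDK4. Report activity per recovered CDK4 alongside recovery itself. Roscovitine throughout stimulation should confirm that you can detect a loss of cyclin-bound phosphorylation.

If cellular phospho-pRb falls, preserved cyclin-associated activity is no reason to increase the dose. The pattern rests on qualitative blots from one cell line, so check whether active cyclin D1-CDK4 remains in your treated lysates after p21 depletion.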